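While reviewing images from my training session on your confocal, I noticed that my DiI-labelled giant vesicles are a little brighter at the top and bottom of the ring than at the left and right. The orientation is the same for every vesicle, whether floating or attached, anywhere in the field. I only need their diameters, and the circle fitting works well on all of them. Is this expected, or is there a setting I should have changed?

Yes, this is expected, and you didn't miss a setting. The excitation laser is linearly polarised, and DiI sits with its absorption dipole roughly parallel to the membrane surface. It is excited most efficiently where the membrane runs along the polarisation direction, which in your images is at the top and bottom of the ring. That direction is fixed by the microscope, so every vesicle shows the same pattern.

The effect changes the ring's brightness without moving it, so you can use your diameters as they are. For future sessions, just keep focusing on each vesicle's widest plane, and set the gain so that the bright arcs stay below saturation while the dimmer sides remain clearly visible.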